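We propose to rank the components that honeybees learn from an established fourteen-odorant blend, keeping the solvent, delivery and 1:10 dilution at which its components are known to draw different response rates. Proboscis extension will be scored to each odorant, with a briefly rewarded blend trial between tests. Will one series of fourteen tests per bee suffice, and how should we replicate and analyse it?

Review: Extinction over so many tests is the obvious concern, but the interspersed rewards address it.

I also considered the pairing of concentrated stimuli with a binary score, since an easily triggered outcome can flatten real differences. Detergent, for example, washes the nuclear lining out of some partly defective worm mutants quite normally, possibly because a little loosening is enough. With three-odorant blends, bees can similarly respond to everything at training strength, probably through a ceiling.

Such masking requires even the poorly learnt components to elicit a full response. In this fourteen-odorant blend they already separate at 1:10, so one series will do. Train at least 30 bees, randomise odorant order, and analyse those that keep responding to the blend. Use Cochran's Q followed by McNemar comparisons with the blend at 0.05/14, and report the proportions and exclusions.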